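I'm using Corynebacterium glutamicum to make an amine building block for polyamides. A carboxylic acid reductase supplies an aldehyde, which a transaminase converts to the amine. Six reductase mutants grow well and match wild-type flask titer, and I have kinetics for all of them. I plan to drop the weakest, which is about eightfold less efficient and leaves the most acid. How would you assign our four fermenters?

Give that weak mutant a fermenter. Higher flux there may let faster reductases overwhelm your transaminase, and the excess aldehyde can harm cells or revert to acid. Acid left in flasks cannot tell you which mutant will cope.

Confirm the activity order using kcat × S/(Km + S) at plausible acid concentrations S. Assign the vessels to wild type, the slowest mutant, your best flask producer, and whichever best fills the remaining activity range. Track amine, acid, and biomass. Slow mutants have only a thin record of success, so rerun whichever wins before committing.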